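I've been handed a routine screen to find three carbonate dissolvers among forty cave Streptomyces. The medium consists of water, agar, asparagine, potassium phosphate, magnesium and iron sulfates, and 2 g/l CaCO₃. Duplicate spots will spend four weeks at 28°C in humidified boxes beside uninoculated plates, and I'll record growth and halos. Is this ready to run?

Drying is the obvious worry over a month, but the humidified boxes take care of that.

What makes me pause is the reliance on one laboratory condition, since an ability can disappear when culture removes a circumstance of ordinary life. An extract that boosts pigmentation genes, for instance, can seem inert in pigment cells deprived of their neighbours' hormone signal.

For cave Streptomyces, the comparable departure is replacing scarcity with plentiful sugar. Glucose on minimal agar suppresses clearing by an unknown mechanism, and can hide most dissolvers. But it has to be in the plate to do so, and I find no sugar in this ingredient list. Asparagine and agar contain some carbon, but both belong to the lean medium on which these organisms clear well. I also need only three positives, and am making no claim about the others.

I'll pour the plates as written and spot the isolates.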